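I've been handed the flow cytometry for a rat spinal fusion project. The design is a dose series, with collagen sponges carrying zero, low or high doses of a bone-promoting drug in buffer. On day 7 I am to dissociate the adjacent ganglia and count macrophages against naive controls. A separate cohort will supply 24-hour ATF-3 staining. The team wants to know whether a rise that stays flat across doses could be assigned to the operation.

Even my zero-dose rats get a sponge. Buffer-soaked collagen here recruits more ganglion macrophages than surgery alone does. My own hunch is that they come to clear the collagen. A flat dose response would therefore leave operation and implant entangled, however accurately the cytometer counts. ATF-3 can't untangle them, since its early rise is similar with or without a sponge. I need macrophage counts from rats given the same exposure and no implant, to set against the zero-dose group. I'll request that arm before booking the instrument.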